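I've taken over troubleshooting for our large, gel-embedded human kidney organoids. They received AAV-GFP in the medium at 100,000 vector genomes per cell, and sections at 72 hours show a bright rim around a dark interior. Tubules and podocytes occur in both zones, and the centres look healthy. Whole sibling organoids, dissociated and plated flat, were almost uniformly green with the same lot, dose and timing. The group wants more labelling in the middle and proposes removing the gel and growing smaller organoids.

My first question is whether this vector can transduce these cells at all. Dim kidney organoids are easily blamed on thickness when the real trouble is a capsid such as AAV2 or AAV9. In that case labelling stays poor even in a monolayer, and the right move is a serotype comparison led by AAV6.

Our flat siblings were almost all green, however. This capsid works on these cells when it reaches them, and three days is long enough for expression. The same cell types are also present at the rim and in the centre. Access is the sensible explanation, so I see no reason to order other serotypes.

I'll go ahead with the proposal. I'll set up small and standard organoids, each either embedded or floating free in low-adhesion wells, with untreated controls. Counting siblings of each size will let me hold the dose per cell constant. After 72 hours I'll cut central sections and score the green fraction against depth, then keep whichever format labels the middle best while preserving normal tubules and podocytes.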